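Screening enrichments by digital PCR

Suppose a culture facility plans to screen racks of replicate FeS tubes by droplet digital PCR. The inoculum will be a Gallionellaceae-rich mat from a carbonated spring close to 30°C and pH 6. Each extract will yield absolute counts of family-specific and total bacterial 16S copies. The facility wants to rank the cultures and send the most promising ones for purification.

A screen can select only among the cultures it is given. With conventional semisolid overlays, Gallionellaceae from such a mat amount to under a tenth of bacterial copies, and more precise counting does nothing to remove the other organisms. Tubes holding liquid over an FeS-free shelf produce a large majority at high dilution. This difference is known from qPCR, and since it arises in the culture, it should be expected with digital PCR too.

Begin with a medium that follows the source water in Na, K, Mg, Ca, inorganic carbon and pH, supplying 0.19 mM ammonium and 0.29 mM phosphate. Dispense 1–2 mL, gelled with 0.5% agarose, into each 10 mL screw-cap tube. Blend equal volumes of FeS suspension and medium, add agarose to 1.3%, and autoclave. Prop the rack at about 45° and let 0.5–0.8 mL harden on one side of every tube.

Inspect the tubes before filling them. Part of the base must remain bare, because a plug that spreads flat gives only intermediate enrichment. In uninoculated tubes, a flat plug's surface has almost no oxygen, whereas the shelf has oxygen and Fe(II) near spring levels. Oxygen supply to settling cells is thus the favored explanation, though distance from sulfide has not been excluded.

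Fill each tube with 4.0 mL of agarose-free medium beneath an air headspace. Introduce 100 µL of mat diluted between 10^-4 and 10^-6, and incubate for 14 days near the source temperature. Extract the shelf precipitates, correct both PCR counts for any extract dilution, and divide family copies by bacterial copies. Expect a minority in the 10^-4 tubes.

Carry the top culture through three or four dilution series reaching 10^-7. A family-level count cannot reveal whether the spring's principal lineage has been lost along the way. Build the racks with shelves, and require purity and identity checks before releasing any strain.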